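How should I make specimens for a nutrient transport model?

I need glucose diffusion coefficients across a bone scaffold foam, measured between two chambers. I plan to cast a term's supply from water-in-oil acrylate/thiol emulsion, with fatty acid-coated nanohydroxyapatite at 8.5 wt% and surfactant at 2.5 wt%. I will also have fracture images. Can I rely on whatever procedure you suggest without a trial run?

Add the surfactant, thinned with an equal mass of thiol, after shaking in two thirds of the water, then shake in the rest. Do pilot it before casting your supply.

That sequence is a working route to a stable emulsion with modestly connected pores at your loading. You can rely on it as a starting recipe, and on the rule that a stable emulsion may still cure closed. If yours did, your coefficient would mostly reflect transport through polymer walls.

What you can't take on trust is the outcome at your bench, because different labs get different results. The evidence against the alternatives is also only preliminary: the customary premix gives no stable emulsion, and surfactant after all the water gives unconnected pores.

Make small lots by all three routes with the same dose, dilution and agitation. Look for separation, then for windows under the electron microscope. Should every stable lot be closed, fewer particles or more surfactant is worth trying. Otherwise, cast your supply by the easiest route that gives stable, open foam.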